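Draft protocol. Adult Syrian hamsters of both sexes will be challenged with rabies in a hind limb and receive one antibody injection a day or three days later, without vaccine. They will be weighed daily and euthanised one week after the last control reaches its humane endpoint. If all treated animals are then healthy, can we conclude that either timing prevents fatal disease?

Comments. The controls set the stopping date, although the treated group carries a slowly disappearing protection. Slowing a self-propagating process moves its consequences later, potentially outside a window fitted to its untreated pace. Hamsters still incubating rabies would thus be counted as saved.

You could claim only later onset. In immunocompetent mice, one dose can permit rebound at two to three weeks and death after more than two months. Those findings vary by laboratory, and for hamsters they are a suspicion to check.

1. Observe survivors for about four months, whenever the controls die.
2. Measure antibody half-life, to confirm that observation outlasts it several times over.
3. Test survivors' brains by quantitative RT-PCR.
4. Report final survival for each timing, since earlier dosing usually, but perhaps not always, protects better.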